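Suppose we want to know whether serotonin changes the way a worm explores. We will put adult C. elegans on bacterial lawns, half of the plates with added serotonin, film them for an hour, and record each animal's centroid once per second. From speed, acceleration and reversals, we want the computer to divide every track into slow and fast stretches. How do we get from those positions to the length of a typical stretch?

Fit a hidden Markov model with Student's t emissions, using three degrees of freedom. You'll be tempted by Gaussians, but bench experience with these tracks says to expect states lasting only seconds. Outlying frames may be responsible, though nobody has shown that. While fitting, let the states share one covariance, and fix the switching probability near Δt/τ, with Δt = 1 s and τ = 86,400 s. That τ sets a penalty, and your bouts should last a minute or two. Watch the video at the switches, then compare bout lengths with and without serotonin.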